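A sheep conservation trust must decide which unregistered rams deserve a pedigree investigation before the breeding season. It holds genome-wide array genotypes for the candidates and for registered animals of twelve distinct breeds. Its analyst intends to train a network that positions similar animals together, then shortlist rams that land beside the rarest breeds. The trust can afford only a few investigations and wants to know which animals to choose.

Most people would first train the network to match two partly masked copies of each sheep. Consider, though, how genotypes arise. Each is roughly two draws from a breed's allele frequency. At frequency one half, genotypes 0, 1 and 2 have probabilities 1/4, 1/2 and 1/4, so unrelated breedmates disagree with probability 1 − (1/16 + 1/4 + 1/16) = 5/8. Masked copies never disagree where both are visible. Matching them therefore need not teach the tolerance that breed assignment requires.

This suggests introducing unflagged disagreements. For every copy in every batch, draw a rate uniformly from 0 to 0.99. With that probability, flip each marker, sending homozygotes to 1 and heterozygotes to 0 or 2 equally. Then add masking at an independently drawn rate, and train contrastively with other sheep as negatives.

Masking alone, however heavy, can roughly quadruple misassignments, sending investigators after the wrong rams. The mechanism is unproven and the gap may vary, so classify held-out registered sheep by their three nearest training neighbors under both schemes before shortlisting.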